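A hasty reader, seeing that 30 mM lidocaine releases a peptide from nerves lacking two ion channels, would call those channels irrelevant. At 10 mM they are essential; the higher dose opens a bypass.

Poorly assembling lamins, the proteins that line the nucleus, can likewise look correctly placed because a lipid anchor holds them there. Both readouts survive on a backup.

Exercise.

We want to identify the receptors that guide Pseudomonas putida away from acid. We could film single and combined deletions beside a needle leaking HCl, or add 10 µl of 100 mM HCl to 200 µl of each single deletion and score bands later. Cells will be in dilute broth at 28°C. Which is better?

Solution. Single deletions leave potential substitutes intact. A second receptor could act as the bypass or anchor does, making a real sensor seem unnecessary.

Adding double mutants would not suffice, however, because the large dose can shift pH everywhere. In Helicobacter pylori, probably for this reason, a mutant can fail to band yet flee a gradient normally, and complementation cannot catch the mistake. In P. putida, both problems are suspicions to test.

Choose the needle. Start near 0.4 picolitres per minute of 25–100 mM HCl, and confirm that bulk pH holds. Film the first thirty seconds, using a motile, nonchemotactic strain to check that flow isn't pushing cells. If two single mutants escape but their double mutant swims without escaping, assign those receptors overlapping roles.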